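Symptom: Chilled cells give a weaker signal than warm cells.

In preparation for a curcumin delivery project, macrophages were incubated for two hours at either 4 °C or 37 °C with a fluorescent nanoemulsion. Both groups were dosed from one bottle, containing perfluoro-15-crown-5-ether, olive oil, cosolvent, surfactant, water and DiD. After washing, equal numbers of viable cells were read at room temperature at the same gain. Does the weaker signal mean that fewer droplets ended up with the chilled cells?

Yes, the ordinary reading applies. Brightness can mislead when a drug shares droplets with the dye in one group only. Curcumin, for example, dims DiD despite their distant spectra, so loaded and drug-free emulsions need comparing before use. Here, both groups received the same emulsion, and it contains no drug.

Subtract the signal of undosed cells from each group, then divide the chilled value by the warm value. Report this as relative cell-associated emulsion, which includes droplets bound to the surface. This experiment needs no change of dye or drug correction.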